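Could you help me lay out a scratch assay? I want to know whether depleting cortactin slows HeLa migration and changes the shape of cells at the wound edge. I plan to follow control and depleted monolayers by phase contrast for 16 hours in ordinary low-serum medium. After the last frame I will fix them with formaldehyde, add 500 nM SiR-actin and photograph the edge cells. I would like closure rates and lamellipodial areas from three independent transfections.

Your data arise at two stages. Closure rates come from living cells moving under phase contrast, while lamellipodial areas come from the structures preserved at the moment of fixation.

SiR-actin is a problem when HeLa cells are alive in it. It then causes blebbing and actin aggregates even at low doses, especially with verapamil, and at 500 nM it slows migration. That is the reason to choose SiR-XActin for fluorescent movies of shape or movement. Your cells meet the dye only after they have finished moving and have been fixed, so it cannot affect either stage. SiR-actin stains fixed cells without accumulations and suits this job better than SiR-XActin, which is dimmer at the same 500 nM and washes out quickly.

Run the assay in the usual way.

1. Grow control and depleted cells to confluence, with replicate wells for each transfection.
2. Scratch each monolayer, rinse away loose cells and add your low-serum medium.
3. Record marked positions by phase contrast every 20 minutes for 16 hours, at 37 °C with the usual carbon dioxide supply.
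4. Measure the open area in each frame and divide it by the length of wound in view to obtain the mean gap width. Fit the linear part of width against time. Half the magnitude of that slope is the speed of each edge.
5. Fix with 4% formaldehyde for about 15 minutes and rinse in PBS.
6. Stain with 500 nM SiR-actin for about an hour, then image the edge cells in the far-red channel with constant settings.
7. Outline the lamellipodia blind to condition, and average the areas and speeds within each condition for each transfection.

Keep SiR-actin as your stain, and report the paired differences in edge speed and lamellipodial area across the three transfections as your measure of the effect of cortactin depletion.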